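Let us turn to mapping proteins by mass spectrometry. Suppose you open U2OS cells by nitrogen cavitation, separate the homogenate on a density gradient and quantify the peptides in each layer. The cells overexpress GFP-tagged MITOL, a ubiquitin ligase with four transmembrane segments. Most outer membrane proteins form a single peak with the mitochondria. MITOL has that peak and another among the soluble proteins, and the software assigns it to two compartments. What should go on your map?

Leave the second assignment open. The software assumes that proteins stay with their organelles once the cell is broken, and four membrane spans seem to guarantee it. Yet a considerable portion of tagged MITOL can detach during preparation. Its neighbors may stay put, so their tidy profiles cannot reassure you. The suspect is p97, an ATPase that extracts MITOL from damaged mitochondria and may keep working in a homogenate.

The step that matters therefore comes before cavitation. Put the p97 inhibitor NMS-873 into the lysis buffer, trying 10 µM first, and give a matched sample vehicle. Treating the culture itself would block real trafficking. Keep everything cold and move fast. Discard nuclei, spin at 3,000 × g and then 100,000 × g, and measure both pellets and the remaining liquid on a per-cell basis. Verify recovery against the input, and express soluble MITOL as a share of all three.

If that share falls with the drug, you have probably caught release in the tube. We do not yet know how much the inhibitor achieves by itself, so follow an unchanged result with a titration and a standing-time series. Then look at intact cells, ideally with an endogenous tag, before completing your map.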